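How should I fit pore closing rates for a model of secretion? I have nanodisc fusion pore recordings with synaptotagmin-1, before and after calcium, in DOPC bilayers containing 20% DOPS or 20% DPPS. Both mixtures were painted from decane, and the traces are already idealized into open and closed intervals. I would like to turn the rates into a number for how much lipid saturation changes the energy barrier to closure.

Remake the membranes before fitting. DPPS barely dissolves in decane, so your rates may describe bilayers with much less of it than intended. Fitting cannot correct that unknown shortfall, and DOPS cannot stand in for saturated chains.

Suspend each mixture in water at 30 mM. Add 1 µL of t-SNARE liposomes (400 µM lipid, 400 nM protein) to 5 µL, and vacuum-dry this over the horizontal aperture for 60 minutes. Mount the cup immediately and fill it with 25 mM HEPES, 10 mM KCl, pH 7.4. Press its top to unplug the hole, fill cis with 25 mM HEPES, 100 mM KCl, and reseal by brushing with plain decane. Exchange the cis buffer, then check capacitance and baseline noise before adding nanodiscs.

Composition remains an inference, so verify that 0.5 mM free calcium stabilizes synaptotagmin-1 pores only in DOPS, while synaptotagmin-7 still responds in DPPS.

For single-exponential open times, the closing rate k is 1/(mean open time). Assuming equal prefactors, DPPS changes the barrier by RT ln(k_DOPS/k_DPPS).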